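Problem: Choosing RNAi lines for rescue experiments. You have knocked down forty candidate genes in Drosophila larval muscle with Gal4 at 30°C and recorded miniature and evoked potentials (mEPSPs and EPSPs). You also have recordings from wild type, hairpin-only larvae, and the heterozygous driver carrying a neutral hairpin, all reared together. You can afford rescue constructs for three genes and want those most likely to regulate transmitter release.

A shortlist of lines whose release differs from every control may omit your best genes. At 30°C, a muscle driver alone can shrink minis by roughly a third and raise release by about half in compensation. A knockdown that blocks this response returns quantal content to the wild-type level and gets discarded.

Calculate each junction's quantal content as mean EPSP divided by mean mEPSP. Compare driver with wild type first, because the evidence for this offset comes from one laboratory and does not cover RNAi. Then test knockdowns against the driver, and check hairpin-only larvae against wild type for leak or insertion effects. Keep lines with driver-sized minis but reduced quantal content. They may have lost either compensation or baseline release.

Before ordering constructs, repeat these crosses and controls at 25°C, since heat can itself limit compensation. Verify knockdown, because cooling weakens Gal4, and check input resistance and bouton number. Favor genes whose phenotypes persist. Call them homeostasis genes only if a comparable receptor impairment is compensated under the same conditions.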